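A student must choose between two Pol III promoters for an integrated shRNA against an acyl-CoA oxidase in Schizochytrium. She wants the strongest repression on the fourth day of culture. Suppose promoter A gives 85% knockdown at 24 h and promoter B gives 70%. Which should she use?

Do these figures settle the choice? They do not, because silencing can weaken in older Schizochytrium cultures, and no standard deduction predicts how much.

What should she measure? She should follow target mRNA in three independent transformants per promoter at 24, 60 and 96 h, using a phase-stable reference and age-matched, hairpin-free controls.

How should she then decide? If both constructs fade too far, she can test them with and without fission yeast RNA-dependent RNA polymerase, which can steady silencing, while monitoring growth and titer. Otherwise, she should take whichever represses best at 96 h.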